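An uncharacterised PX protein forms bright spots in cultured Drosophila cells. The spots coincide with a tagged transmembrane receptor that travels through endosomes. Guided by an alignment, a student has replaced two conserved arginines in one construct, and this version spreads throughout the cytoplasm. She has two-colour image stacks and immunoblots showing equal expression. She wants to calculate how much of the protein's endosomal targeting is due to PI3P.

Start from how a spot becomes bright. In a simple model far from saturation, the ratio of bound to free protein is:

B = l + p + c

Here l represents attachment through lipid alone, p through a partner alone, and c through both together. Removing only lipid binding leaves p, so the lipid-dependent fraction is 1 − p/B. Removing both contacts leaves zero, however small that fraction is. A diffuse double mutant therefore cannot supply the answer until its defects are known.

An alignment cannot reveal those defects. In human TKS5, two arginines are conventionally assigned to the lipid pocket. Yet only R42A abolishes detectable phosphoinositide binding, and it leaves MT1-MMP association and endosomal recruitment mostly intact. R93A keeps most lipid binding and loses both association and recruitment.

The procedure follows from the need to isolate p.

1. Substitute each fly arginine individually.
2. Measure lipid binding and co-immunoprecipitation with candidate partners, including the marker receptor, for the whole protein and the domain alone. This is the decisive step, because you need a variant that loses lipid binding and keeps association. The retained activity also argues against gross misfolding.
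3. Outline endosomes in the receptor channel, in cells with comparable levels of both proteins. Estimate B as endosomal intensity above cytosol, divided by background-corrected cytosolic intensity.
4. Calculate 1 − B(lipid-selective mutant)/B(wild type).
5. Compare this with the fractional loss of wild type upon acute PI3P removal. SAR405 at 6 µM works within 15 minutes in mammalian cells, but verify depletion in fly cells with a PI3P reporter.
6. Remove the endogenous partner and compare rescue with and without its cytosolic tail.

Agreement supports a role for both inputs. Their fractional contributions need not sum to one, since each includes c. Residual bilayer binding missed by lipid strips would make step 4 an underestimate. If no substitution separates the activities, the mutants establish only that an intact domain is needed.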